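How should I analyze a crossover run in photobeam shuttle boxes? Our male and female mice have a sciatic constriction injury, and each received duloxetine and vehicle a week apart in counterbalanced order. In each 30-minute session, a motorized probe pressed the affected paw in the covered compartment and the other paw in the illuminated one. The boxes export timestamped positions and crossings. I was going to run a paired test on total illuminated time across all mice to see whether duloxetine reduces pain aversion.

**Top answer:** Pairing removes stable differences between mice, but your test still assumes that both sexes learn avoidance on vehicle. Females can fail under a protocol that works in males while accumulating similar light time. If half your animals have no avoidance to reduce, expect to lose about half the effect. Fix this plan before comparing treatments.

1. Convert each session into percent time in light for six five-minute bins, and plot individuals by sex and treatment. Avoid cumulative percentages, which are strongly autocorrelated.
2. Compute each session's shift as bin six minus bin one, to separate learning from starting preference.
3. Fit a mixed model to the bins with treatment, sex, bin and their interactions. Include period and order, with sessions nested within mice. A sex-by-bin interaction argues against pooling, although its absence in small groups means little.
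4. Validate the vehicle sessions within each sex. This step matters most. Look for overall dark preference with increasing movement into the light, using the mean shift, its confidence interval and the number of mice rising. Inspect first sessions separately too, since learning may carry over.
5. If either sex fails, present its data and declare duloxetine's effect inconclusive in that sex. Pool only if both pass and behave similarly.
6. Where validation succeeds, subtract each mouse's vehicle shift from its duloxetine shift, and report the mean with a confidence interval. Negative values indicate reduced avoidance. A significant rise on vehicle alone does not establish a treatment difference.
7. Inspect crossings for sedation, remembering that they can track light time. Measure withdrawal thresholds as well, since they may reveal relief where avoidance fails, and reduced avoidance may reflect sensory analgesia.

Evidence for the female failure is slim and its cause is unknown, so it justifies neither dropping females nor saying they hurt less. Before another cohort, pilot both sexes with sham and unstimulated controls, and size groups from that variability. Stronger or more frequent stimulation, or prior training confined to each compartment, may help but needs validation after nerve injury.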